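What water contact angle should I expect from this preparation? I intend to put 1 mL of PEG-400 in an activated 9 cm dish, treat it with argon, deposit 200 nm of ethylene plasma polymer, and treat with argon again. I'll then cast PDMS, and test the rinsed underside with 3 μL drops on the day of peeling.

The answer turns on the gap between a floating film and the solid beneath it. A thin film that buckles probably withstands casting only if its downward folds can span that gap. Otherwise it is liable to split and founder.

Your folds will extend 20–50 μm into about 170 μm of liquid. Expect around 115°, the value for untreated PDMS, even though your plasma sequence is a good one.

To get 0–20°, you need about a sixth as much PEG, a layer of 20–30 μm. Weigh the activated dish, flood the floor, then prop it upside down at about 35° and let it drain under vacuum for 60 minutes. Weigh it again, and adjust the time until 0.13–0.20 g remains on a 58 cm² floor. If the skin still looks clear or only locally cloudy, drain the next dish longer.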